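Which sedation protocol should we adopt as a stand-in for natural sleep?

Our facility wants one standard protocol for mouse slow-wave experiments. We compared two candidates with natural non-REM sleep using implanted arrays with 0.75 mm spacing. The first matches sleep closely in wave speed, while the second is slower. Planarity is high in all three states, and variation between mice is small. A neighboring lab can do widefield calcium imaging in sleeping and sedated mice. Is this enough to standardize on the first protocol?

Speed measured on an array depends on both local propagation and wave structure between the contacts. Arrival-time gradients pointing different ways partly cancel when averaged, so a slow, convoluted wave can look like a fast, planar one. Each state may hide a different amount of structure, which can create a match or reverse a ranking on the same array. High planarity and agreement between mice cannot exclude this systematic effect.

Before standardizing, ask your neighbors for finely sampled movies of all three states, using your sedative doses.

Pick quasi-stationary periods, filter at 0.1–5 Hz, and time upward transitions at Hilbert phase −π/2. In electrode data, use a threshold on log multi-unit activity chosen from its amplitude distribution. Assemble waves by clustering transitions in space and time.

For each arrival-time map T, local speed is 1/√((∂T/∂x)² + (∂T/∂y)²). Planarity is ‖Σu‖/Σ‖u‖, where u denotes the phase's optical-flow vectors at the transitions.

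The essential part is to downsample those same movies gradually until you reach 0.75 mm, rerunning detection at every level. Draw each state's speed, planarity, wave count, and interwave interval as functions of spacing, and compare with your arrays only at matching spacing. Then repeat with transitions defined by local minima, because detector effects can also vary by state.

If the first protocol stays closest to sleep toward fine spacing, speed supports your choice. If its curve climbs to meet sleep only at coarse spacing, you would be standardizing on a resemblance that depends on the array. Report any crossing as scale-dependent.

Support for this effect is narrow and comes from anesthesia, so it needs checking in sleep, and slow, indirect calcium signals are not ground truth. Without movies, you can drop electrodes to probe sensitivity, but a stable answer cannot exclude finer structure. In that case, claim only similar apparent speeds at 0.75 mm, with unresolved complexity as a possible cause.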